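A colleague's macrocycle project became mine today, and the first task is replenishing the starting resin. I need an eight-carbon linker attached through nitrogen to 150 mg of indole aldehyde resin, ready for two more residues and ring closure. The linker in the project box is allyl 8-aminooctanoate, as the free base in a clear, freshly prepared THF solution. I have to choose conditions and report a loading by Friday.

Does this need anything special? The awkward case is an unprotected ω-amino acid, which hardly dissolves in THF or dichloromethane. That calls for 3:2 acetic acid/methanol, where trimethyl orthoformate tends to load poorly and a large excess of 3 Å sieves, taken out before reduction, does better.

My linker is an ester, though. It cannot form the zwitterion, and it is already dissolved in THF. I have no reason to use acetic acid as the solvent, or to assume the advantage of sieves carries over.

I'll run our ordinary reductive amination, forming the imine with excess amine in THF and trimethyl orthoformate, then adding sodium cyanoborohydride with a little acetic acid. The vessel stays vented in the hood, and the filtrates go into cyanide waste.

Once the resin is Fmoc-protected, washed and dried, I'll expose a weighed sample to piperidine. Friday's number, in mmol/g, will be the absorbance at 301 nm in a 1 cm cuvette, times milliliters and dilution factor, divided by the product of 7.8 and sample milligrams.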